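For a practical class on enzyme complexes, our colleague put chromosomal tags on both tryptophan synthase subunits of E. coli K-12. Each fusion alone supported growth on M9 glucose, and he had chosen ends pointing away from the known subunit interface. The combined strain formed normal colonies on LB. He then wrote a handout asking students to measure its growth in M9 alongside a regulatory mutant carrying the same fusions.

Test the double-tagged strains without tryptophan before class. Spot washed tenfold dilutions beside untagged and single-tagged controls on LB, M9, and M9 plus tryptophan, in both backgrounds. If only a double needs tryptophan, change a tag and repeat.

His pair may well work, but avoiding a known interface cannot prove it. In yeast, separately harmless C-terminal tags on Arg2 and Arg5,6 can together cause arginine auxotrophy, even though cleavage should leave Arg2's partner tag-free. The failing pair there also varies with genotype. LB supplies tryptophan and would hide an equivalent defect here.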